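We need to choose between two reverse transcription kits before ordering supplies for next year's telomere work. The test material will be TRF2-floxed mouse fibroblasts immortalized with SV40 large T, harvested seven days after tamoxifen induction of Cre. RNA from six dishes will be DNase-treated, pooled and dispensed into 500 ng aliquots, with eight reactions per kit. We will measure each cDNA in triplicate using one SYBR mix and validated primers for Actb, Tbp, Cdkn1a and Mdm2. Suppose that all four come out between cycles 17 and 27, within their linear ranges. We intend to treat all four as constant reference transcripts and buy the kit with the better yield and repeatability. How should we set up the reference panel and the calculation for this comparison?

The apparent difficulty is that Cdkn1a and Mdm2 are p53 targets, and TRF2 loss provokes a DNA damage response. Large T should blunt that response, although perhaps incompletely. Neither point matters here, because every reaction receives the same pooled RNA. Whatever Cre, tamoxifen or differences between dishes did to expression is shared by both kits, so all four transcripts are constant by design.

Could a kit appear better for another reason? Genomic DNA could mimic cDNA, but the pool is DNase-treated and any residue is common to both arms. Amplification outside the linear range is excluded by the stated results. Different reaction volumes could mimic a yield difference, so each well must receive the same RNA equivalent. Carried-over kit buffer could also affect amplification, although with the intended SYBR mix and working dilution, that is part of the performance being purchased.

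A real difference could, however, vanish in the calculation. If one kit doubled every cDNA, normalizing the genes to one another would cancel its advantage. The fixed 500 ng input is already the normalizer. Likewise, triplicate wells mainly measure qPCR noise, so the independent units are the eight reverse transcriptions per kit.

The four-gene panel should therefore be used as planned, with both kits on the same plate and a common threshold for each gene. Average each triplicate to obtain one Cq per reaction and gene, then subtract the mean Cq of kit A from that of kit B. The yield of A relative to B is the amplification factor, two at perfect efficiency, raised to that difference. Report each gene's ratio with a confidence interval, and summarize the four by their geometric mean. Disagreement among genes would suggest transcript-dependent kit performance.

For repeatability, compare the standard deviations of the eight reaction means, gene by gene. Eight reactions will reveal only large differences in scatter, so buy the higher-yielding kit unless it is clearly more variable. Confidence in this design is high, and a twofold yield difference should be readily visible, although the comparison does not validate these genes as references across biological conditions.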